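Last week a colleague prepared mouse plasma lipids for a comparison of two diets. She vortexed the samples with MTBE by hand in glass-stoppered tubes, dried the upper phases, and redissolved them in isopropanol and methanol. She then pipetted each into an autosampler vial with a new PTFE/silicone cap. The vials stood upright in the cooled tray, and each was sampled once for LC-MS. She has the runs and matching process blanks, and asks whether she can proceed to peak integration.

PTFE/silicone caps are the standard choice, and their weakness appears when repeated punctures fracture the facing and vortexed MTBE washes polysiloxanes from the backing. That situation calls for plain PTFE discs and a conical side-port needle.

Here, however, the MTBE mixing happened in glass-stoppered tubes. The septa were pierced only for injection, on upright vials, so solvent never washed over punctured silicone. Her caps were appropriate, and she has no reason to change them or repeat the extraction. She should review her blanks as usual and integrate the peaks.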